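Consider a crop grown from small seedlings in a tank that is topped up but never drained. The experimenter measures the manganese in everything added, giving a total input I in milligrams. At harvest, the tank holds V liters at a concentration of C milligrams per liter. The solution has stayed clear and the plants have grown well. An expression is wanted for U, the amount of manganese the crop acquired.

Determine U directly by drying, weighing and analyzing every plant part, with roots, young leaves and mature leaves kept apart:

U = Σ mᵢcᵢ,

where mᵢ is dry mass in kg and cᵢ is concentration in mg/kg.

To see why, note that supplied Mn ends in the plants, in solution or elsewhere. Calling the last amount L, conservation of mass gives

I = U + CV + L.

Depletion is therefore

D = I − CV = U + L.

Water measurements fix only this sum. Since L cannot be negative, they establish just U ≤ D.

For most nutrients, L is small and D approximates U. For Mn, L/D runs from zero to above one half, and it can be large despite chelation at pH 5.8. The reasons for this variation are untested, so no constant converts D into U. Nor can L be assigned to roots, which U already includes.

Finally, calculate recovery, R = (U + CV)/I, for several elements. If Mn alone falls below about 0.9, report L as unaccounted for.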